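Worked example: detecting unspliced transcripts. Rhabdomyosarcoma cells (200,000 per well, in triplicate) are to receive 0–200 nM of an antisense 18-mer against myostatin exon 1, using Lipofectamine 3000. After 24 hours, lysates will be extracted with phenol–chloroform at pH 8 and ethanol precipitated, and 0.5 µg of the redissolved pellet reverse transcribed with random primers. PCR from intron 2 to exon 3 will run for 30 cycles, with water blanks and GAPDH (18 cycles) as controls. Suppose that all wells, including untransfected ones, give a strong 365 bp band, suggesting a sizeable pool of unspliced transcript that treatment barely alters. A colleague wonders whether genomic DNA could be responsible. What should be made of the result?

The obvious reading is that a product containing intron 2 comes from unspliced RNA, and that the oligonucleotide leaves this pool unchanged. However, intron 2 and exon 3 are also adjacent in the gene, so genomic DNA gives exactly the same 365 bp product.

The question is whether enough DNA could be present. Acidic phenol removes most DNA from the aqueous phase, but at pH 8 it stays with the RNA, and ethanol precipitates both. No DNase step follows. As a rough estimate, 0.5 µg of this pellet could contain 100 ng or more of DNA, or tens of thousands of gene copies. Even a tenth of that would amplify readily in 30 cycles. Because DNA content is similar across wells, it would give a strong band regardless of dose, just as observed.

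Neither control excludes this. Water blanks only test for contaminated reagents, and GAPDH only shows that amplifiable material is present.

The colleague is therefore very probably right, and the band says nothing reliable about the amount of unspliced transcript or the effect of treatment. Re-extract with acidic phenol, treat with DNase, and run each sample with and without reverse transcriptase. Only signal that depends on reverse transcription should be counted as unspliced RNA and compared across doses.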